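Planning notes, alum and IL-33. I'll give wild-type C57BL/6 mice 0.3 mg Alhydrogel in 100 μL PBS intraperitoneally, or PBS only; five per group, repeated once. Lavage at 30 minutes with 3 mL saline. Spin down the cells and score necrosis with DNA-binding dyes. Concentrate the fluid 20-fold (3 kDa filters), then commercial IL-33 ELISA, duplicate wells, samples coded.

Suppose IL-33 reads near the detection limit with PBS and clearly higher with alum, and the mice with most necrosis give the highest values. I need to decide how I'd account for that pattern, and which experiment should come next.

IL-33 is stored ready-made in nuclei and escapes when membranes rupture. Thirty minutes is too short for much new synthesis, so a rise that tracks necrosis fits release of existing protein.

Could concentrated alum or cell debris be giving a false signal that also tracks necrosis? Alhydrogel forms micron-sized aggregates that largely pellet with the cells, so little should reach the filter. Its tendency to adsorb protein would, if anything, lower recovery. Soluble cell contents will be concentrated, but they would have to bridge the capture and detection antibodies through the washes to mimic IL-33. Lavage starts out very dilute, and even at 20-fold it should be no more protein-rich than the serum such kits routinely handle. A clear rise is therefore very likely to be IL-33.

The correlation doesn't identify the source. Dead cells in the lavage may simply reflect injury to the mesothelial and stromal cells that are rich in IL-33.

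My working account is that alum rapidly kills local cells, which release stored IL-33. The next experiment should ask whether that release matters: give alum or PBS to wild-type and IL-33-deficient littermates, then measure lavage IL-5 at a few hours and eosinophils and neutrophils at 24 hours, with a 30-minute set for necrosis. Similar necrosis with weaker inflammation in the knockouts would place IL-33 between the cell damage and the response to alum.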